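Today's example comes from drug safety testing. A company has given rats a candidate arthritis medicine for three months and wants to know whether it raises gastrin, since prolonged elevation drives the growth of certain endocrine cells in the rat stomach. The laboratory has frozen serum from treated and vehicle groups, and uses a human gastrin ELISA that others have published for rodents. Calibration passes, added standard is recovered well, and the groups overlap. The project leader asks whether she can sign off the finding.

Ask yourselves what this plate would look like if the kit could barely see rat gastrin. Calibration would pass, because the calibrator is human. Recovery would pass, because the spike is human too. Even dilution might look fine, because cross-reacting material can dilute in a straight line. And the groups would overlap.

In mice, a published human kit can miss well-established high gastrin. The evidence is slight, the cause is unsettled, and we cannot assume the same of rats. We find out by giving the kit rats whose answer we already know.

So your first and most important job is to get serum from several rats under sustained, strong proton pump inhibition, with acid suppression confirmed, and from matched untreated rats. Four of each is a sensible start. Keep age and fasting equal, chill the blood at once, spin it cold, and freeze it at −80 °C with aliquots to spare.

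Next, run those sera in duplicate, before the study samples or beside them. Keep your spikes, and dilute a high serum stepwise into the normal range, since the medicine might only double gastrin.

Now look at the controls before anything else. Subtract the mean natural log of the normal values from that of the positives, put a Welch interval around the difference, and exponentiate. You want clear separation, about as large as that regimen should produce. If you get it, compare medicine with vehicle in the same way. If it is absent or much shrunken, you have learned nothing about the medicine, and the spare aliquots go to a radioimmunoassay validated in rats.

Last, consult the stomach. Count parietal cells per gland at matching sites, or measure maximal stimulated acid output, for which luminal pH is a poor substitute. If capacity has fallen while gastrin looks normal, get a second assay before anyone signs.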